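**Handout: interpreting an intervention's strength**

Inducible gene deletion is meant to reveal what cells do without a protein. In mouse sperm precursors, an essential protein can vanish within days, after which the deficient cells die. A late sample holds mostly cells that escaped deletion, and makes the treatment look feeble.

Low oxygen likewise leaves a misleading late picture. In mixed blood cultures, it lowers natural killer cells' interferon output at day three. By day seven the difference reverses, probably because control cells divide and lose output. In each case, subsequent events overwrite the first effect.

**Exercise**

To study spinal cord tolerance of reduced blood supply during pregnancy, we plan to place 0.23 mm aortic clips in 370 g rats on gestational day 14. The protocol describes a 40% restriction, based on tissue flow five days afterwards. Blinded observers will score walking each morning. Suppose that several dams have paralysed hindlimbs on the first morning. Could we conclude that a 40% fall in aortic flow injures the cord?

**Solution**

The insult is graded long after the injury it is supposed to explain. Whenever a system changes during that delay, the grade may conceal what it first endured.

The clip corresponds to deletion or oxygen withdrawal, and the five-day flow to the late harvest. What intervenes here is probably circulatory compensation. We would understate the insult and overstate the cord's fragility. Tissue flow also differs from aortic flow, so moving the same assay earlier is insufficient.

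The conclusion fails. Though measurements are few, this gap nearly closes the aorta at placement, cutting distal flow by about 85%. To test 35–40%, begin near 0.43 mm. Under steady anaesthesia, record with a transit-time probe below the clip for ten minutes before placement and five afterwards. Calculate 100 × (1 − after/before), try 0.48 mm if the reduction is excessive or 0.38 mm if insufficient, and only then score walking.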